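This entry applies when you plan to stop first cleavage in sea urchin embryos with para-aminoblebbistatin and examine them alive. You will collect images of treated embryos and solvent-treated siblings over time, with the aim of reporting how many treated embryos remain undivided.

1. Shield treated cultures. Intense white fiber-optic light for 5–7 minutes restarts constriction in *Strongylocentrotus purpuratus* without washout, and division can follow.
2. Divide arrested embryos between your illumination and darkness, because effects of ordinary lighting, or in other species, are unestablished.
3. Match temperatures, since the cause could be heat or drug inactivation.
4. After solvent controls cleave, score both groups together. Count only pronounced furrows or divisions, because blocked embryos can pinch slightly.
5. Adopt the exposure if neither group escapes. If only lit embryos escape, take endpoints from unexposed aliquots.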